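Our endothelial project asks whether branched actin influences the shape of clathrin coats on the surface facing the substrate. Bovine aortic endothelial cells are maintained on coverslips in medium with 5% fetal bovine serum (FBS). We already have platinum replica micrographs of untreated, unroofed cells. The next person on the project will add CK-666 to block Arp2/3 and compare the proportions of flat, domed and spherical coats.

The 5% FBS matters here, because plenty of branched actin withstands CK-666 at that concentration, making Arp2/3 look less important than it is.

1. Hold attached cells in 0.1% FBS for about 18 hours, since the drug clears networks far better in low serum.
2. Apply 200 µM CK-666 for 4 hours at 37°C in L-15 with 0.1% FBS, without added CO₂. These times are working conditions, so check that endothelial cells tolerate them.
3. Run identically starved DMSO controls as your baseline, because starvation itself enlarges flat coats. Keep a 10% FBS group to see that contribution.
4. Unroof in ice-cold buffer with phalloidin and fix at once, because branches regrow within 30 seconds in warm, drug-free medium containing serum.
5. Score the fraction of coats touching branched actin in each group before classifying shapes. Controls should keep networks and most treated coats should lack them. Otherwise, unchanged shapes settle nothing.
6. If cells lift off, skip the overnight step and try 100 µM for 4 hours in 0.1% FBS to reduce stress, then repeat the scoring.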